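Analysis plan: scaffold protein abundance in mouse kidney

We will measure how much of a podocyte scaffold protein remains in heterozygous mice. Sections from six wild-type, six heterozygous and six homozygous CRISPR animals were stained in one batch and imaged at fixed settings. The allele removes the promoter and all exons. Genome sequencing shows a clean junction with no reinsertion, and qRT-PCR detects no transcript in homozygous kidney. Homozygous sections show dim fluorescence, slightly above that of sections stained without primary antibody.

The homozygous sections will serve as the blank. That choice would need testing if the allele merely removed the start codon or shifted the frame just after it, because a surviving transcript can still yield protein, probably from a later in-frame ATG. Here the entire gene is absent, the locus has been checked and the mRNA is gone. Nothing remains to be translated, so the dim fluorescence represents autofluorescence and nonspecific antibody binding.

An analyst blinded to genotype will outline glomeruli using a separate marker channel and measure mean intensity in unsaturated images. Values will be averaged within each mouse, and the mouse will be the unit of replication.

The fraction remaining will be calculated as (H − N)/(W − N), where H, N and W are the heterozygous, homozygous and wild-type group means. We will obtain a 95% confidence interval by resampling mice within each genotype. Sections without primary antibody will be used only for quality control, since they miss off-target binding by the primary. No additional control line is required.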